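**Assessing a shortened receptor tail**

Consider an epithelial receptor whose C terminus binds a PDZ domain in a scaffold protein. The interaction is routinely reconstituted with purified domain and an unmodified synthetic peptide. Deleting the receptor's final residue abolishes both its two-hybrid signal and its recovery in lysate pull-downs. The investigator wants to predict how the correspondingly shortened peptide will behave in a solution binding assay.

Cellular assays can exaggerate an affinity defect when binding requires a phosphate, as at 14-3-3 sites, because one deletion may hinder both the kinase and the partner. This tail binds without modification, so the cellular result can be taken at face value. Expect a severe loss, since PDZ domains recognize the terminal side chain and carboxylate. Titrate about 10 nM of each labelled peptide with domain up to 100 µM, and fit signal = baseline + amplitude × P/(Kd + P), where P is domain concentration. If only the parent binds, report a lower limit for the mutant's Kd.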